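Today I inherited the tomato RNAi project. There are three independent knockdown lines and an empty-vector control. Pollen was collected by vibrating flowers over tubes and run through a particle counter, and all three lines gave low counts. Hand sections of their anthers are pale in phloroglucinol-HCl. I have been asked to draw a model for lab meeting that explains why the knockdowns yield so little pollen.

I am tempted to draw arrows from less lignin to closed anthers to empty tubes. But has anyone seen a closed anther? The counter only receives what falls out, so trapped pollen and aborted pollen could both give these readings. The dye mostly reports coniferaldehyde, and a wall can lose that signal while keeping its lignin and splitting normally. Agreement among the lines implicates the gene, but even a rescue would leave open two independent effects.

So I need the anthers themselves, from at least three plants per line and the control. I will section late buds through fresh flowers, stain with toluidine blue, and note when the stomium opens and whether grains dwindle with age. I will Alexander-stain unvibrated anthers to distinguish purple, filled grains from green husks. I will also compare wall autofluorescence at fixed confocal settings.

If pollen sits behind a closed or late stomium, I can draw the dehiscence arrow. If opening is punctual and grains are collapsed, I will draw abortion and put staining on a separate branch. I don't know which is commoner, so today's slide says "cause undetermined", without a "likely".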